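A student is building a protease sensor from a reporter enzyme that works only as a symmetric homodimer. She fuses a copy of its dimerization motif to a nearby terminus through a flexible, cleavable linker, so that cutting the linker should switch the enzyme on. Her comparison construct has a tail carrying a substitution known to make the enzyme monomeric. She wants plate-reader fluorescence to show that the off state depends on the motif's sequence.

**1. Should her comparison construct be active before cutting?**

Not necessarily. In the dimer, the substitution damages both partners. The mutant tail faces an intact site at high local concentration. The uncapped fraction is 1/(1 + C/K), where C is the tail's effective concentration and K its untethered dissociation constant. If C is ten times K, about 90% stays capped, so specific masking could look like fusion damage.

**2. What should she build?**

She should scramble the motif, keeping its composition and linker while moving key contacts out of register. She then compares unfused, native-tail and scrambled-tail enzymes at equal concentrations in her sensor buffer. Masking is specific if the native tail inhibits and the scramble matches unfused enzyme. If the scramble inhibits, she tests another scramble and the linker alone.

**3. Would a tighter-dimerizing reporter shed the mutant tail?**

She cannot assume so. The tail mimics the partner, so it may be gripped more tightly too. The evidence comes from one protein, and she should repeat the comparison for each reporter variant.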